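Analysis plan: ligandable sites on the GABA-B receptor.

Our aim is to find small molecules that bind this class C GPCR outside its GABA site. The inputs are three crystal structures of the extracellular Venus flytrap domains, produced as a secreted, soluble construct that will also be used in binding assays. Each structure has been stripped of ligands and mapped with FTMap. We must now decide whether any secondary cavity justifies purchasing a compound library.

Cavities will be judged by the conventional criterion of at least 16 probe clusters in the main hot spot.

We considered whether the receptor's family calls for a different rule. The criterion rejects many true allosteric pockets within or at the cytoplasmic end of a GPCR's transmembrane bundle, probably in part because lipid-binding and orthosteric sites draw probes away. Such pockets are better chosen by their rank in each map. Our construct, however, contains no transmembrane helices. It is a soluble protein, and the standard interpretation applies.

For each structure, we will tabulate hot spots and locate the GABA site by superimposing the removed ligands. Other cavities that meet the criterion will be inspected for enclosure and for nearby supporting hot spots. Any that owe their existence to unresolved residues or construct boundaries will be excluded. Open and closed conformations will be reported separately.

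A library will be purchased if at least one secondary cavity qualifies. Otherwise, we will report that these conformations offer no secondary site meeting the usual druggability standard.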